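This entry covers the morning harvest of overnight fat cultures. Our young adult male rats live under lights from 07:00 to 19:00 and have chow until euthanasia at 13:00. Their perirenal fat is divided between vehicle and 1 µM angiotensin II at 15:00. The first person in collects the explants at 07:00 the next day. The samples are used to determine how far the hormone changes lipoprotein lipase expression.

1. Harvest at 07:00 as scheduled. Suppression can be missed when fat leaves the animal at lights-on, even with food available. These explants left the animal six hours into the light period, when the depot is sensitive, so ending their culture in the morning calls for no adjustment.
2. Process each donor's control and treated wells together. This gives both the same 16-hour exposure and the same handling.
3. Rinse the pieces in cold buffered saline, blot them and freeze them in liquid nitrogen. Working quickly limits RNA degradation.
4. Remove the lipid layer during extraction, and check RNA integrity. Carried-over fat reduces yield and purity.
5. Amplify lipoprotein lipase and a stable reference gene, keeping pairs on one plate. This prevents plate differences from resembling a hormone effect.
6. Take target minus reference Ct for each sample, then treated minus control to get ΔΔCt. Express the change as 2^(−ΔΔCt), and run statistics on one ΔΔCt per rat, because wells from the same animal are not independent.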